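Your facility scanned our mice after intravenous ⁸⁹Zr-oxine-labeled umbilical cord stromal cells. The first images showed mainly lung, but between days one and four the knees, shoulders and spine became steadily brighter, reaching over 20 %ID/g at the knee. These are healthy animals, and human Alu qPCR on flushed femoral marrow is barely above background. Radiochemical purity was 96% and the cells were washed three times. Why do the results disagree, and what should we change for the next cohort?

The late skeletal signal is almost certainly released ⁸⁹Zr bound to bone mineral, so I would trust the qPCR. Most intravenous stromal cells lodge in the lungs and die within days, and the freed zirconium collects at growth plates and other active bone surfaces. Purity and washing only describe what you injected, and cannot prevent later release. Leakage from living cells may contribute, while genuine marrow homing is unlikely.

For the next cohort, I would do the following.

1. Give deferoxamine so released zirconium is excreted before bone traps it. Inject 50 mg/kg intramuscularly 30 minutes before the cells, then three times daily until the last scan, alternating legs. Amend your animal protocol, check tolerability, and keep an unchelated group to estimate the background removed.
2. Count flushed marrow, shafts and bone ends separately. Activity mainly in the bone confirms the explanation, and any saved femurs could answer this now.
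3. Keep labeled and unlabeled cells in complete medium for four days, measuring viability and supernatant activity. Release alongside excess death suggests labeling toxicity, while release from healthy cells indicates efflux. Include deferoxamine wells to check that it does not strip live cells.
4. If labeling harms them, reduce the oxine and activity, trying about 10 to 20 kBq per million cells.
5. Add two or three mice given killed labeled cells, and ideally some given ⁸⁹Zr-oxalate with and without deferoxamine, to show the pattern without live cells and the residual bone uptake.
6. Run Alu qPCR on lung, liver and crushed bone ends at days one and four, with spiked standards, because flushing misses cells near the endosteum.

Without chelation, treat PET as a guide to cell location mainly during the first day. Even with it, label can persist in engulfed debris, so for survival use luciferase imaging or timed qPCR.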